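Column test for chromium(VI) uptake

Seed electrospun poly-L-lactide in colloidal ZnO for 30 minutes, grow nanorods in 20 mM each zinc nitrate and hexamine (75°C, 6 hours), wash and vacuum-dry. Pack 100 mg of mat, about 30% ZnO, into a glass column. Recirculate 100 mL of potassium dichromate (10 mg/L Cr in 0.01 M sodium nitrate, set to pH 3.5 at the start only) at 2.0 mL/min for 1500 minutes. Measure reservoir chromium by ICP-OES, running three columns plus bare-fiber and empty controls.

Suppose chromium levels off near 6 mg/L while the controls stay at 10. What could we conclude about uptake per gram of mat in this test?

The mat took up about 4 mg of chromium per gram. A fall of 4 mg/L in 100 mL is 0.4 mg on 0.100 g, and the unchanged controls attribute this to the ZnO coating.

Could the acid strip that coating? The solution holds only about 0.03 mmol of free acid, plus 0.02 mmol available from hydrogen chromate, against 0.37 mmol of ZnO. At two protons per ZnO, roughly 2 mg of the 30 mg could dissolve. Because the acid is never replenished, the pH rises toward neutral and dissolution largely stops. The plateau, with 30 reservoir volumes circulated, therefore supports 4 mg/g at 6 mg/L residual chromium and an initial pH of 3.5.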